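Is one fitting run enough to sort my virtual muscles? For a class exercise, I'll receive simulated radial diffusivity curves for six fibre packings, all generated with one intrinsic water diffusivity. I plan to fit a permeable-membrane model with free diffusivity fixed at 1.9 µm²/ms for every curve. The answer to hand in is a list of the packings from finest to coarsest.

Your six curves share one true diffusivity and one assumed value, so any error in that assumption is common to all of them. In random permeable barrier fits, a shared overestimate shrinks diameters and their differences, and a shared underestimate enlarges them, but the order is preserved.

You would need free fits and several fixed values if the errors could differ, as when real muscles are each assigned their own axial diffusivity. Absolute sizes would also be vulnerable. You only need an order, so run the fit once as planned and submit the sorted list.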